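Dear student,

A hurried reader takes a fainter blot of secreted ApoE, a lipid carrier, to mean reduced secretion. But one common antibody detects ApoE poorly when it bears sialic acid sugars, possibly because they obstruct binding, and trimming them off raises the signal. Any binding assay reflects access as well as amount. That brings me to your plan.

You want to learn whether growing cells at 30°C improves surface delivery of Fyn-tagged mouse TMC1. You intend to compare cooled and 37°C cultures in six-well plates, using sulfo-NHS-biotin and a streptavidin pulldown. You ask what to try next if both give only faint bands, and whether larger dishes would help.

Your reagent depends on extracellular lysines as that antibody depends on its site. Mouse TMC1 labels weakly even after arriving, probably because its lysines lie against the membrane or are salt-bridged. Human TMC1 and mouse TMC2 don't share the difficulty. Larger dishes won't improve labelling efficiency, and you might wrongly decide that neither temperature permits delivery.

There is no equivalent of trimming the sugars here, so switch to confocal imaging. Coexpress an mCherry fusion with the membrane marker EGFP-CAAX, including an ER-retained control at each temperature. Choose cells blind and calculate the thresholded Manders fraction of marker overlapping TMC1. Expect roughly 0.5 with good delivery and almost zero with retention. Trust only large differences, and confirm them in isolated plasma membranes, normalised to Na/K-ATPase.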